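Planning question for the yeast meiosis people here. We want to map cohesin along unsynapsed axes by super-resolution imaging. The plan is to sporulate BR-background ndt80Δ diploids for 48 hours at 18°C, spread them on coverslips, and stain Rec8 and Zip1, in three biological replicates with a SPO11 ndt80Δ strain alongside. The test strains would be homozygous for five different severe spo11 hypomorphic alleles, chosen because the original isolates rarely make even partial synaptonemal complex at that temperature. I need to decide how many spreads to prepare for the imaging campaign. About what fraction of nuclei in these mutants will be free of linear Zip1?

The tempting estimate is nearly all of them, since the original isolates rarely synapse. You have matched their temperature, so that should not undermine the comparison. Zip1 polycomplexes could confuse scoring, but they are usually distinguishable from stretches along Rec8 axes, and the SPO11 strain will show whether spreading and staining work.

What does not appear to be matched is time in prophase. I take it that the original isolates were NDT80. Cells making very few breaks trigger little checkpoint delay, so they can leave prophase before much synapsis occurs. Ndt80 also helps shut down break formation and drives disassembly of the synaptonemal complex. Deleting it removes that deadline, and chromosomes that have not engaged their homologs tend to remain competent for further breaks.

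A weak Spo11 could therefore keep adding breaks during your arrest, with synapsis accumulating as it does. A catalytically dead protein could not, but these alleles retain activity. Slow meiosis in BR at 18°C limits how much of the 48 hours is spent arrested, so the rescue may be incomplete and will probably vary among alleles. Your SPO11 control would not expose this, because it synapses either way.

I think there is a strong risk that far fewer nuclei will be free of linear Zip1 than the original phenotypes suggest, possibly a minority for the leakier alleles. I am more confident of that direction than of any percentage, and the information here does not support one fraction for all five.

Before sizing the campaign, score about 100 nuclei with developed Rec8 axes per ndt80Δ mutant, at 48 hours and at one earlier time. Then divide the number of nuclei you need by each measured Zip1-free fraction, and use your yield per coverslip to set the number of spreads.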